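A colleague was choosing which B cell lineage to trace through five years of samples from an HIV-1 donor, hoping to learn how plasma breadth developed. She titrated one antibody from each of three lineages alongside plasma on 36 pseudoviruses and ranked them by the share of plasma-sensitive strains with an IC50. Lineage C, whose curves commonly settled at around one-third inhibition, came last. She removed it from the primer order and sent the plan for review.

This ranking could send the sequencing budget after the wrong lineage. An antibody can recognize the site responsible for plasma breadth while blocking less than half of each virus population. It then has no IC50 at any dose and looks inactive.

Hold the order and refit all curves for midpoint m, slope h and an unconstrained plateau T. Across the whole panel, calculate the dose giving 20% absolute inhibition: IC20 = m × [20/(T − 20)]^(1/h). Count a strain when T exceeds 20 and replicates cross 20% dose-dependently within the tested range.

This cutoff has limited support, so verify that an irrelevant antibody never reaches it and that weak neutralizers remain narrow. Raise it if control noise requires.

Then rank the lineages by overlap with plasma and by Spearman correlation between IC20 and ID50, with resistant strains tied as least potent. If C overlaps well, correlates strongly and negatively, and its epitope mutants also lose plasma sensitivity, trace it. More potent members may supply the titers that this clone cannot.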